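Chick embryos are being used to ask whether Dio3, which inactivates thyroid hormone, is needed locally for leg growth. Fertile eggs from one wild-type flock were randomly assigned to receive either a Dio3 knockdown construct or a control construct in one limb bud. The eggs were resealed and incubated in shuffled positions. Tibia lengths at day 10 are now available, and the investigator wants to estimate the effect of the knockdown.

A difference between groups loses whatever both groups share. Write mean control length as B + S and knockdown length as B + S + G, where B is the baseline, G is the direct effect, and S is any knockdown effect reaching all embryos. Subtraction leaves G.

In mouse Dio3 intercrosses, a mutant mother and mutant neighbors can make S nonzero, so separate wild-type matings are needed. These embryos have wild-type mothers and occupy separate eggs, so S is zero. Report knockdown minus control with its confidence interval, treating each egg as a replicate.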